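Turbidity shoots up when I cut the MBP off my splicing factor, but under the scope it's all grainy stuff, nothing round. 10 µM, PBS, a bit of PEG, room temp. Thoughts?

My best bet is that it's aggregating because cleavage takes it too far past its solubility limit. Try 1, 2.5 and 5 µM without PEG, at 150, 300 and 500 mM NaCl, in HEPES pH 7.5 with 1 mM TCEP. Spin the fusion hard beforehand to remove seeds, and include uncut and protease-only controls.

The next possibility is that droplets form, then harden and stick together before you look. Cleave on the microscope in a PEG- or BSA-coated chamber and image every few minutes at 60x or higher. Early spheres that become bunches of grapes point to this, so work earlier and at lower concentration. They could also just be tiny droplets, which should grow and settle within an hour.

The quickest test is to bring a freshly turbid sample to 0.5 to 1 M NaCl, alongside one diluted equally with PBS. Clearing suggests reversible condensation, while persistent grains favour aggregates or gels.

Check A260/A280 too. Much above 0.7 suggests carried-over nucleic acid, which nuclease and a 1 M salt wash should remove.

If everything stays grainy, cleave in high salt, spin, and dilute into assay buffer, or titrate in RNA, which often keeps RNA-binding proteins soluble. If yours has an RS domain and came from E. coli, missing phosphorylation becomes a leading suspect, and coexpressing SRPK1 often helps.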